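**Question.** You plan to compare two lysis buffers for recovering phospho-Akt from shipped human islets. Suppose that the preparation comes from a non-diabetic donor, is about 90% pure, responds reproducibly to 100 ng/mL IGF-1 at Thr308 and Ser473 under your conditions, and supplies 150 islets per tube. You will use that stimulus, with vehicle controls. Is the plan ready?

**Model answer.** Heavily processed tissue may display its reaction to processing, much as cotton seedlings activate wound genes when bacteria deliver a reporter. In human islets, mTOR/S6K1 feedback, possibly started by isolation or transport, can leave IGF-1 unable to activate Akt. Giving MSDC-0160 with the ligand for 90 minutes can relieve this. Reports are mixed, so responsiveness needs checking.

For feedback to spoil this comparison, however, it must prevent a usable response, and this preparation reliably gives one at both sites. That check is already satisfied, and the plan is ready. Stimulate with IGF-1 alone, wash cold, lyse in each buffer with phosphatase and protease inhibitors, and compare the phospho-Akt recovered from equal numbers of islets, as well as its ratio to total Akt.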